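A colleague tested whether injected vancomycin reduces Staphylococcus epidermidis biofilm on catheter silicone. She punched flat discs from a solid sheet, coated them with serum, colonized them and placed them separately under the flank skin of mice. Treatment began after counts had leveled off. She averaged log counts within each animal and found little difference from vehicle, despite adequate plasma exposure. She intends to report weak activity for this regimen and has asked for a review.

Her interpretation is reasonable. A weak response on subcutaneous catheter material deserves a second look when the implants are intact tubes. Their lumens have no flow and become blocked by tissue and immune cells, so bacteria within them may see little of a systemic drug. In that design, the remedy is to open the tubes lengthwise before inoculation and place the inner surface against the tissue.

These implants were flat, solid discs. They have no lumen to become blocked, and their colonized faces already touch the host. Cutting them would expose no hidden population, so there is no reason to repeat the work with a different shape.

She should finish the analysis as intended, keeping the mouse as the experimental unit. The effect is the mean log10 CFU of vehicle animals minus that of treated animals, and its confidence interval will show how large a benefit remains plausible. She can then report that this regimen had little measurable effect on established biofilm on silicone discs, without extending the claim to vascular catheters.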